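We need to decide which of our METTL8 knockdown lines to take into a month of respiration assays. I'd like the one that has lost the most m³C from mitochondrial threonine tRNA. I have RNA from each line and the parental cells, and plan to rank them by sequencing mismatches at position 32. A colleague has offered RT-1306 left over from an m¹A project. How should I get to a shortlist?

Build the libraries with ProtoScript II. Your shortlist depends on reading through m³C with frequent errors, which this M-MuLV derivative does well. Success at m¹A does not make RT-1306 better here. Use the supplied buffer, 1 mM dNTPs and 10 mM DTT, incubating for one hour at 42 °C and 16 hours at 35 °C. Evidence across sequences and buffers is limited, so verify bypass with an m³C spike-in. Calculate non-C calls over coverage at position 32, confirm that AlkB removes the signal, and shortlist the lines with the largest reproducible drop from parental cells.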